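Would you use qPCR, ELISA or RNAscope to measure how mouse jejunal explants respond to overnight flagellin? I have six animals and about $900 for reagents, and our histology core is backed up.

I'd use qPCR and freeze the supernatants for a possible ELISA. It covers several genes within your budget, whereas RNAscope would take most or all of the money and leave you waiting on histology.

The main risk is that adult jejunum loses much of its epithelium overnight, so collect what it sheds and add a 4 h harvest, which also catches the early chemokine response.

1. Flush and open the same region from each mouse, then cut 3 to 4 mm pieces, avoiding Peyer's patches. Allow three pieces per treatment and time point.
2. Culture them villus side up on inserts or mesh, barely covered with DMEM/F12 containing 5% serum and antibiotics.
3. Treat with vehicle or 100 ng/mL ultrapure Salmonella flagellin, since crude preparations contain other TLR ligands. Pilot with one mouse, also testing 1 µg/mL and including proximal colon as a positive control. Adult small intestinal epithelium expresses little TLR5, so the jejunal response may be modest.
4. Rinse the pieces and inserts with a fixed volume of cold PBS, add this to the media and spin at about 500 g for 5 min at 4°C. Store the supernatants at −80°C. Lyse the overnight pellets separately in TRIzol, since shed villi may carry a response that the remaining wall lacks, and compare both fractions in your pilot. Pool each set of three pieces, weigh quickly and homogenize in TRIzol, giving 24 tissue samples plus 12 pooled pellets. Treat with DNase and reverse transcribe up to 500 ng.
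5. Run duplicate 10 µL SYBR reactions for Cxcl1, Ccl20, Il6, Il22 and Reg3g, with Hprt and Tbp as references. Compare Epcam with freshly frozen tissue so you don't mistake epithelial loss for a lack of response.
6. Analyze ΔCt values for each fraction paired by mouse, with six as your n.

Allow roughly $650 to $750 for extraction, reverse transcription, primers and master mix. The remainder can go toward an uncoated IL-6 or CXCL1 ELISA kit, chosen once you've seen the qPCR.

ELISA is the better first choice if you only need to know whether the tissue responds, or can only harvest overnight, because secreted protein accumulates even as transcripts fade. RNAscope is worthwhile when you need to identify the responding cells, so fix a spare piece for later.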